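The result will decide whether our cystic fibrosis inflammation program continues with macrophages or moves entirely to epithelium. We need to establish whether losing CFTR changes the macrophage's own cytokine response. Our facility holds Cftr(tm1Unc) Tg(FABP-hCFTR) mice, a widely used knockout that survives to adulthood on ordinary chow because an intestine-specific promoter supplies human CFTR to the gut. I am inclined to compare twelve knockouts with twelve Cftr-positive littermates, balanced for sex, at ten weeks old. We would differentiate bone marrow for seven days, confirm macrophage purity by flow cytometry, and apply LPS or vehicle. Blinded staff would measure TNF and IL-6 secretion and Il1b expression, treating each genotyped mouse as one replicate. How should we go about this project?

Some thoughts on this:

A negative result would end the macrophage work, so I need these cells to lack CFTR convincingly. The mouse gene is disrupted, but every cell also carries a working human transgene. The FABP promoter strongly favors intestine, which does not guarantee silence in cultured marrow cells, particularly as transgene expression depends on copy number and insertion site.

Would a little leakage matter? Macrophages normally express very little CFTR compared with intestinal epithelium. If their normal level were a hundredth of the gut's, a transgene leaking at one percent of that gut level could replace it entirely. Partial CFTR activity also provides considerable function. The knockouts could therefore be rescued in the very cells being tested, and neither genotyping nor more animals would expose that. I do not know that this line leaks in macrophages, but the design depends on the answer.

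Contaminating cells worry me less. Seven-day cultures are predominantly macrophages, purity is being checked, and macrophages produce so much TNF and IL-6 after LPS that a few stromal cells should barely shift the totals. Inflammation in the donor could leave some memory in marrow progenitors, although gut correction and a week of proliferation in common medium should reduce it. Twelve mice per group gives about 80% power for a difference of 1.2 standard deviations, which is reasonable for finding an effect large enough to sustain a program.

I would run the littermate comparison with two precautions against false reassurance from the transgene. First, measure human CFTR RNA in resting and stimulated knockout macrophages, using calibrated, species-specific assays with controls lacking reverse transcriptase, and judge it against mouse Cftr in normal macrophages, since comparison with gut would make a meaningful amount look trivial. Second, if human transcript is detectable or the assay cannot resolve such low levels, confirm the result by deleting Cftr in transgene-free marrow cells. Until rescue is excluded, unchanged cytokines should not send the program entirely to epithelium.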